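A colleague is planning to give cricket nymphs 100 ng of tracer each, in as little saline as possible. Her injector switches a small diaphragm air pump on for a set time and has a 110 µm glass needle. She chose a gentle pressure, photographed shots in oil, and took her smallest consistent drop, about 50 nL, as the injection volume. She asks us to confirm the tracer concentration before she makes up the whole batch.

Her volume implies 2 ng/nL, but she should recalibrate at maximum pressure with pulses of 10 ms or less before mixing anything. That may halve the saline she needs.

Liquid leaves only once pressure exceeds the capillary threshold at the tip. A gently driven pump probably reaches it slowly and inconsistently, so shots become reliable only when the pulse is long and the drop already large.

She should start at full pressure and 10 ms, photograph several drops in oil beside a scale, and convert each diameter with V = πd³/6. She should then shorten the pulse by 1–2 ms at a time until shots fail or scatter jumps, return to the last stable setting, and confirm it with fresh drops.

The concentration is 100 ng divided by that volume. If it is 25 nL, she needs 4 ng/nL, and should allow for dose scatter of around 15%. The expected gain rests on limited evidence, so she must check with the finished solution, and separately against tissue backpressure.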